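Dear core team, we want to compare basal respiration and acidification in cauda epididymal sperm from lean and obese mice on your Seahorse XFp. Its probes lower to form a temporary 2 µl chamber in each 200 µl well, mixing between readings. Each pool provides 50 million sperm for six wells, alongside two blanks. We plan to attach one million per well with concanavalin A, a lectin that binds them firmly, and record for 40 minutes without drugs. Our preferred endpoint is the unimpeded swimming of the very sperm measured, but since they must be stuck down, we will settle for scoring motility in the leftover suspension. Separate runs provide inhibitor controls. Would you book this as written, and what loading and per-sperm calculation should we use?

They would measure metabolism in lectin-bound sperm and motility in free ones. Tethering changes the load on the flagellum, and concanavalin A cross-links surface glycoproteins. If obesity alters swimming or the sperm surface, those effects need not cancel between groups. Unequal detachment worries me less, since binding is firm.

But must the sperm be stuck down? Attachment keeps cells inside the measuring chamber. A uniform suspension would also put a predictable number there, because the probe encloses a known volume, and mixing between readings would renew the sample. The chamber holds 2 of 200 µl, or one percent. One million free sperm would leave just 10,000 under the probe, surely too few. Yet they have 50 million, enough for eight million in each of six wells, which puts about 80,000 in each chamber. They could then score swimming in sperm recovered from the measured wells.

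Would that give enough signal? From my general sense of sperm respiration, I expect several to perhaps twenty picomoles of oxygen per minute, close to the instrument's lower limit. Settling could inflate the number enclosed, and crowding could alter the medium over 40 minutes. Mixing should help, but I cannot promise that it will suffice. Those problems should show up as rates near the blanks or drifting across cycles, so a single plate can test the idea.

There is also the run itself. Six wells from one pool fill an XFp plate, so any cartridge or timing difference would travel with diet. Sharing plates removes that.

I would not book it as written. I would book uncoated wells with eight million sperm in 200 µl, three lean and three obese per plate, treating pools as the replicates. The first plate must show steady rates clearly above the blanks before the rest proceed. They should divide each blank-corrected rate by concentration times chamber volume, about 80,000 sperm, rather than by the eight million loaded. Only if that plate fails would I return to attachment, dividing by the million bound and reporting the result as metabolism of tethered sperm.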